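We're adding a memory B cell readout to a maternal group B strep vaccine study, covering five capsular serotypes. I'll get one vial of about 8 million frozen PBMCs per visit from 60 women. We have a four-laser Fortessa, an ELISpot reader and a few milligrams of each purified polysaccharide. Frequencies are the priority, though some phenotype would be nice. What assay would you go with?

I'd use flow cytometry with all five serotypes in one tube. After thawing you'll have perhaps 5 to 6 million PBMCs and only around 100,000 memory B cells, so it pays to test every cell against every serotype, and you get phenotype too.

- Lightly biotinylate each polysaccharide, avoiding periodate because it alters the sialic acid. Confirm by ELISA that typing sera still bind.
- Give each serotype a unique pair from four streptavidin colours, such as PE, APC, BV421 and BV711, using the spare pair to measure background. Assemble each probe separately and quench with free biotin before pooling.
- Add a biotin-streptavidin decoy in a fifth colour, a viability/CD3/CD14 dump, CD19, CD20, CD27, IgD, IgG and CD38, plus IgM and CD21 if channels allow.
- Thaw with nuclease. Before adding probes, block with unlabelled anti-Siglec-9 at 10 µg/mL (try 15 to 20 minutes on ice, without washing). The capsules' sialic acid appears to bind Siglecs on some B cells, which the dump, decoy and dual labelling won't remove.
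- Stain for 30 to 60 minutes at 4°C, titrating each probe around 2.5 µg/mL. Acquire the whole tube.
- Count decoy-negative cells with exactly the right two colours, as a fraction of memory B cells. Inspect multi-serotype binders separately, since Ia and Ib in particular are closely related.

Pilot on spare pre- and post-vaccination cells, checking that a 50- to 100-fold excess of the matching unlabelled polysaccharide blocks staining and a different serotype doesn't. The benefit of anti-Siglec-9 may vary, so check that it reduces multi-serotype binders and spares single-serotype cells. Baseline counts will often be in single figures, so set a quantification limit in advance, around 10 to 20 events. Run each woman's visits together, with a bridging control in every batch.

Cultured ELISpot is the better choice if the probes won't validate or you can't spare a couple of months for development. Stimulate for five days with R848 (1 µg/mL) and IL-2 (10 ng/mL), then plate about 200,000 cells per well in triplicate on polysaccharide co-coated with methylated human serum albumin, alongside blank and total IgG wells. It confirms antibody secretion, but splits your cells five ways and loses the phenotype.

With either assay, report per memory B cell or per IgG-secreting cell, because B cell numbers shift during pregnancy.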